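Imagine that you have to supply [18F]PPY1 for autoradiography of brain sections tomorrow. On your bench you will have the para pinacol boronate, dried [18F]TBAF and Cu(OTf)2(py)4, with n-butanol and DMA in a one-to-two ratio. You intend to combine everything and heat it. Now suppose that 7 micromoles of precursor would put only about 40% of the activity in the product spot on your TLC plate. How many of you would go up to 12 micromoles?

You would gain something, but five minutes of patience gains more. Stir the fluoride, dissolved in butanol, with just the copper solution for five minutes at room temperature. Use one mole of copper per mole of boronate. Only then add your 7 micromoles of precursor, and heat for ten minutes at 110 °C. In this reaction, conversion roughly doubles, which the extra precursor alone won't achieve. Perhaps the wait just dissolves more fluoride; the cause remains open. So tomorrow, leave the spare boronate in its bottle and put the copper in first.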